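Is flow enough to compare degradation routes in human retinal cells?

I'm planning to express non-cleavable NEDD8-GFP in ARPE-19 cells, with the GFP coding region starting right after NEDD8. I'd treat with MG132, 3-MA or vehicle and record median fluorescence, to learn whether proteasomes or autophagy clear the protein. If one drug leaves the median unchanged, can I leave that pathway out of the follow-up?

No, you would need a blot first. In mouse EL4 cells, the design you describe gains only about a fifth of the expected fluorescence as protein accumulates. Proteasome inhibitors brighten those cells just slightly, and 3-MA raises the protein two- to threefold with no visible shift. That may or may not extend to human retinal cells, but it could cost you a real pathway, so allow for it.

Start by changing the construct. Add the eight-residue spacer SIINFEKL between NEDD8 and GFP. In EL4 the dimness depends on the direct junction, and this insert gives a far better fluorescence response to the ubiquitination inhibitor MLN7243 while the reporter remains short-lived. I can't vouch for other linkers. If you have immune assays planned, remember that T cells can recognize SIINFEKL as an ovalbumin epitope.

Then find out whether fluorescence follows protein in ARPE-19:

1. Express your reporter and, in parallel, a destabilized GFP with proven fluorescence whose degradation needs ubiquitination.
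2. Give each either 10 µM MLN7243 or DMSO, and harvest at 3 h.
3. Use part of each sample for flow and the remainder for an anti-GFP blot, keeping the bands in the linear range. Look for the whole fusion around 36 kDa and free GFP around 28 kDa.
4. For each reporter, work out (drug fluorescence − DMSO fluorescence) ÷ (drug band intensity − DMSO band intensity).
5. Go ahead with flow if the whole fusion accumulates and the two values are alike. If yours is several times smaller, or you mainly see free GFP, use blots while you try a new junction.

If you already have the direct fusion, you can start now by blotting it. You lose the per-cell distribution, but you will see accumulation that the cytometer could miss.

The evidence for the spacer concerns blocked ubiquitination, and your two drugs act elsewhere. Save lysate from every MG132 and 3-MA sample, and keep both pathways in your follow-up until you have seen those blots.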